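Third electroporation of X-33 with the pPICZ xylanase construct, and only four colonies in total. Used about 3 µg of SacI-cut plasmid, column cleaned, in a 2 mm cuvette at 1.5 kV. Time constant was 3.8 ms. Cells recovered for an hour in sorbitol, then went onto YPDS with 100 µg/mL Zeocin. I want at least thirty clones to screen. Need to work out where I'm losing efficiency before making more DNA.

My best bet is the cells or residual salt, since 3 µg of linear plasmid should give well over four colonies. The 3.8 ms is low if I'm at 25 µF and 200 Ω, where I'd expect nearer 5 ms. I can separate the causes with little DNA:

- I'll pulse cells alone first. If that also gives about 3.8 ms, they need more washing. If it gives 4.5 to 5 ms, the DNA is carrying salt, so I'll add a second column wash, dry the column and elute in 10 µL of water.
- Poor competence can hide behind a normal pulse, so I'll transform linearised empty pPICZ alongside. Few colonies from both points to cells or selection, while a good control points to my construct prep.
- Recovery may be too short for Zeocin. I'll split the pulsed cells, plating half after the usual hour in sorbitol and giving the rest an equal volume of YPD and two more hours shaking at 30 °C.
- Incomplete cutting would reduce integration, so I'll run 100 ng of the cleaned digest beside uncut plasmid. That also checks recovery from the column and that SacI doesn't cut within the xylanase gene.

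The change most likely to get me past thirty is pretreating fresh cells. I'll harvest at an OD600 of 1 to 1.5 and incubate for 30 minutes at room temperature in 100 mM lithium acetate, 10 mM DTT, 0.6 M sorbitol and 10 mM Tris, pH 7.5. After three washes in ice-cold 1 M sorbitol, I'll resuspend to about 10 billion cells per mL, pulse 80 µL, and add 1 mL of cold sorbitol immediately.

I'll keep Zeocin at 100 µg/mL, plate the entire recovery across several plates and allow three to five days. If the controls look good but numbers are still short, I'll make more DNA and pool three pulses at 5 to 10 µg each.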